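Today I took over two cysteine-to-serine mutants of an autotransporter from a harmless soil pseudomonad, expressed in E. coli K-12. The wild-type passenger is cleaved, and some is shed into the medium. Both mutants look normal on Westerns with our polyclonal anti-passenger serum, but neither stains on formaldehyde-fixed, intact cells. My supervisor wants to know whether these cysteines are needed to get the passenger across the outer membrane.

I cannot answer from dark cells. Losing a cysteine might rearrange the passenger and bury the few epitopes this serum can reach after fixation. Boiling in SDS would uncover them, so successful export could give exactly these data. There is little evidence on how common that is, which leaves me to test both mutants.

I will begin with proteinase K on unfixed cells, at 20 µg/mL and 10^9 cells/mL at 37°C, timed to clear wild-type passenger while leaving a protease-sensitive periplasmic protein intact. Then I will stop the digest and blot against untreated samples. Since this passenger is shed, I will also blot filtered, precipitated medium for the correctly cleaved product, checking for lysis. Our serum suits both tests because the samples are denatured.

If both show exposure, the mutants are exported. Otherwise I will add triple FLAG far from the cysteines, verify expression, and stain with untagged and export-defective controls. I will report a defect only if all three tests are negative and permeabilization allows digestion. Mixed results stay unresolved.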